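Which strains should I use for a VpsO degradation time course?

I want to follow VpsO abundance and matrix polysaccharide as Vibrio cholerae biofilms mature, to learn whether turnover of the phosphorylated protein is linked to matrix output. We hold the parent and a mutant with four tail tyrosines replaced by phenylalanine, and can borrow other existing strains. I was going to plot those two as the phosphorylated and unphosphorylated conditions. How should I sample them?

Change the comparison before choosing time points. In at least one V. cholerae strain, the four-site mutant makes far less polysaccharide than its parent, but catalytically dead VpsO makes more. Your labels would suggest that phosphorylation supports matrix production, although its overall effect is inhibitory, and your turnover interpretation would inherit the error.

Borrow the Walker A lysine-to-alanine mutant, the phosphatase deletion and the strain carrying both. All keep their tyrosines. At each time point, sample three or more independent cultures of these and the parent. Measure polysaccharide by immunoblotting spotted dilutions, and blot for VpsO and phosphotyrosine. Use the double mutant against the phosphatase deletion to confirm that phosphorylation is gone, as the parent's signal may be too faint to see.

These mutations alter VpsO abundance, so plot protein and output separately. Abundance also reflects synthesis, so you will need a chase experiment to claim a change in degradation.

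Run the time course on those four strains, with the dead kinase as your unphosphorylated condition.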